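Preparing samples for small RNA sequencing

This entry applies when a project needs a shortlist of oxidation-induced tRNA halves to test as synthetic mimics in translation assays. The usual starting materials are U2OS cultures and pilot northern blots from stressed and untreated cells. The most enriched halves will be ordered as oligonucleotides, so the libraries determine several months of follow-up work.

Make the libraries from cells given 100 µM menadione for 2 hours.

1. Confirm strong halves by northern blot. Menadione both releases RNases from their inhibitor RNH1 and oxidatively inhibits RTCB ligase. Arsenite does only the former, and peroxide only the latter.
2. Include vehicle, 5 mM N-acetylcysteine (NAC), and menadione plus NAC. Shortlist halves that NAC eliminates. Arsenite-induced cleavage survives this antioxidant, so it could supply misleading candidates.
3. Verify rescue before sequencing, because findings differ between laboratories. Include a non-thiol antioxidant, since NAC can react with menadione.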